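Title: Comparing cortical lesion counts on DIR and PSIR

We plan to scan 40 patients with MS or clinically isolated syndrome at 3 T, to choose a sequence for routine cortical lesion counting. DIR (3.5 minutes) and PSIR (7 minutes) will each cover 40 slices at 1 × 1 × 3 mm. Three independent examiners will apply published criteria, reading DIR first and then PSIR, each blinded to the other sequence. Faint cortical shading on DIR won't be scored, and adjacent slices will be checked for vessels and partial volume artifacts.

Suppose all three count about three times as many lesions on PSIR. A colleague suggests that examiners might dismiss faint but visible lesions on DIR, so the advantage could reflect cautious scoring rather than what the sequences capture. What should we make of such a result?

The obvious reading is that PSIR makes more cortical lesions countable. For cautious scoring to explain a threefold gap, all three examiners would have to reject about two thirds of the lesions identifiable on DIR. Some faint lesions will be excluded, but faint shading on DIR is difficult to distinguish from artifact, which is why it isn't scored. A lesion too indistinct to meet the criteria would also go uncounted in routine practice, so that loss is part of the sequence's performance. The reading holds: with these protocols, PSIR yields substantially more scorable lesions and is the better choice for counting, at the cost of 3.5 extra minutes.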